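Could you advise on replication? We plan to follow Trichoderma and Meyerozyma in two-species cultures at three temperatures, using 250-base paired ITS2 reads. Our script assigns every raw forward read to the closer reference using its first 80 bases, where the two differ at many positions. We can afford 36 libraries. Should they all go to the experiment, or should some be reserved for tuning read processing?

The thing I'd look for is a stage where reads must qualify to be counted, because unequal rejection would shift every replicate in the same direction. Your two genera make that a reasonable concern. Their forward reads can deteriorate at about bases 125 and 200, respectively, and standard DADA2 filtering and merging then discard them. Such pipelines need sliding-window trimming first.

That bias, however, requires a bad tail to cost a read its place in the count. Your script counts every read, merges nothing, and makes its decision before either trouble spot. The tails have no way to influence the tally.

You needn't reserve libraries for tuning. Keep your usual blank and mock controls, divide the remainder equally among independent cultures at the three temperatures, and run the script as written.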